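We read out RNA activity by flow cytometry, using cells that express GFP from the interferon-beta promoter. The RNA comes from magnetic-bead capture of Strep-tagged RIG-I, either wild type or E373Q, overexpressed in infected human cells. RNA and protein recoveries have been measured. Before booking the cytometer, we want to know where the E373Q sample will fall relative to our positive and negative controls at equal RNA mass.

Expect it near the negative control. Let each captured protein carry, on average, a mass s of stimulatory RNA within a total mass t. Activity per nanogram follows s/t. Writing A for the mutant's relative activity per mass and Y for its relative yield per protein gives

A × Y = s(mutant)/s(wild type).

The shortcut A = 1/Y requires s to stay constant. However, RIG-I needs ATP hydrolysis to leave host duplexes. E373Q apparently stays parked on abundant rRNA, leaving little protein to collect viral RNA. Thus s collapses as t rises, and the gap far exceeds the two- or threefold that extra RNA would explain.

To measure it, subtract the fluorescence given by an irrelevant-protein capture, then read A from a wild-type dilution curve as equivalent wild-type mass divided by transfected mass. Report an upper bound if GFP is at background. A product far below one means stimulatory RNA was lost.

Competition is an inference, and the exact gap with this readout is uncertain. Quantify viral RNA in lysates and eluates, and mix the preparations to test for inhibition.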